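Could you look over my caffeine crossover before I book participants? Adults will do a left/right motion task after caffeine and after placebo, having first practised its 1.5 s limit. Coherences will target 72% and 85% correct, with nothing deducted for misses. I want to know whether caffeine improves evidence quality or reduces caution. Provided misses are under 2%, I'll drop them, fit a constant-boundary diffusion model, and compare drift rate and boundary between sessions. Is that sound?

The weak point is the 2% rule. Under a practised limit like yours, misses can stay rare while estimated accuracy at both coherences falls to about chance at the deadline. Whether unpenalized participants lower their criterion or guess as time runs out is unsettled. If the pattern is present, a constant boundary may distort the parameters you want to compare.

Not every lab gets the same result, so begin by counting misses and plotting accuracy against response time, with confidence intervals, separately for caffeine and placebo.

Then fit two models, each with drift variability. Give one fixed bounds, and in the other add the same rising urgency signal to both accumulators, with free offset, shape and scale. The second is only a candidate here, as its advantage is established under heavy miss penalties. Simulate both and compare their misses and late accuracy with yours, alongside BIC.

Keep your model if it reproduces both with comparable BIC. If you see fewer misses or a steeper decline, compare urgency with timed guessing and add deadline-free blocks. If the late data cannot decide, claim only caffeine effects that survive both models.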